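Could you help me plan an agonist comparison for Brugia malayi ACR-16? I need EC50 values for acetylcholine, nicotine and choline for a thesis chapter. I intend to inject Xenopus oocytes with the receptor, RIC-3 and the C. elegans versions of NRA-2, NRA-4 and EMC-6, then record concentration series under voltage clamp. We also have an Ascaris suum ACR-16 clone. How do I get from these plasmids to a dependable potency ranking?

Your curves depend on getting enough current, so settle the injection mix first. This receptor is silent with RIC-3 alone and gives small, noisy currents when NRA-2 or EMC-6 is added. Pools containing those helpers give less or nothing, and even the supposed partners NRA-2 and NRA-4 do worse together than NRA-2 does. Your full mix could therefore conceal the helper you need.

1. Divide one oocyte batch into five groups, all receiving receptor and RIC-3. Add nothing further, NRA-2, EMC-6, NRA-4, or all three. NRA-2 is the best supported. Use 12.5 ng of each cRNA in 50 nL, and inject the Ascaris receptor with RIC-3 as a positive control.
2. Record every group on day two with 100 µM acetylcholine. Compare again on day three, without counting on the wait to rescue a silent group.
3. Confirm the best group in another batch. Matching total RNA with an unrelated cRNA will separate interference among helpers from RNA load. If only the control responds, you have learned nothing about pooling, and pairs are the first thing to try.
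4. Expect even the best single helper to leave the native receptor too weak for curves. Swap in the Ascaris intracellular loop, which makes it detectable with RIC-3 alone and raises its current with NRA-2 severalfold, though very variably. Repeat the five groups, because pools reduce the chimera's current too.
5. Make the reciprocal chimera, with the Brugia loop in the Ascaris receptor. Compare its agonist curves with those of unmodified Ascaris ACR-16 to check for shifts caused by the exchange.

Run your three concentration series on the Brugia chimera and report the EC50 values and ranking as approximate. Use RIC-3 plus the best single helper, unless a pool matches or beats it.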